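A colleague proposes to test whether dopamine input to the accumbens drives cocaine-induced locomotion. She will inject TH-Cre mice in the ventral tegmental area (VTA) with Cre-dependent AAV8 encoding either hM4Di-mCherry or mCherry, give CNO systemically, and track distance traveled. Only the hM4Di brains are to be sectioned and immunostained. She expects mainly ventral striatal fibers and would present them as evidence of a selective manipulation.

Using the receptor's tag to outline the affected pathway is customary, but it can make a broad manipulation look selective. With these mice and vectors, the fusion can label a narrower striatal field than mCherry alone. Since CNO also reaches the somata, weakly stained outputs could contribute to the locomotor result.

The most useful change is to keep the control brains. Provided serotype, promoter, titer, injection and expression period are comparable, several from each group should go through a single staining batch and identical imaging. She should then assess dorsal striatal fibers relative to labeled VTA and nigral neurons.

She could also target accumbens-projecting cells with CAV2-DIO-Flp in the accumbens and Flp-dependent hM4Di in the VTA, although their collaterals would remain exposed.

I recommend proceeding with the added histology. Agreement in both cells and fibers would justify her original map. Unequal cell populations would call for co-expressing a distinguishable cell-filling reporter with the receptor. Wider control labeling from equivalent cells would mean reporting the wider area as potentially inhibited and dropping the word "selective."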